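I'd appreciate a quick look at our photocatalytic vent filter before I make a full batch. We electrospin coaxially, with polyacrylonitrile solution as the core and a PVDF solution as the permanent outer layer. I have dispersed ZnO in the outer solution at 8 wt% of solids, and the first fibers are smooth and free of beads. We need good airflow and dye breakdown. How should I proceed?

Your polyacrylonitrile core solidifies as its solvent evaporates. Particles in the shell threaten airflow when they surround uncured silicone, which must crosslink and can merge into a film once a temporary shell is washed off. Your fibers have no such curing stage, so there is no reason to add the ZnO in a separate step. Keep it in the outer solution, disperse it well, and spin the batch alongside particle-free controls. Dry the mats, measure airflow and particle capture as usual, and compare dye breakdown under identical UV exposure.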